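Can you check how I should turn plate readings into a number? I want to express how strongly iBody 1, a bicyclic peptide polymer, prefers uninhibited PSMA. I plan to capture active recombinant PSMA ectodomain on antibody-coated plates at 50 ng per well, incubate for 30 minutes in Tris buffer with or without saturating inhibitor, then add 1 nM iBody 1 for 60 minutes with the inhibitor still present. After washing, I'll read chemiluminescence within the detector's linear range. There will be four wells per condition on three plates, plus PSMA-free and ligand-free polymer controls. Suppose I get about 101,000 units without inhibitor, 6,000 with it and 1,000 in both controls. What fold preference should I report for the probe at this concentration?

Let's put up the three numbers: 101,000 without inhibitor, 6,000 with it, and 1,000 for background. The PSMA-free and ligand-free controls agree, so we have one baseline to subtract once from each condition. That leaves 100,000 and 5,000 units of specific signal. The same probe and detection chemistry produce both, within the linear range, so their ratio compares the amounts of probe retained.

Could the small denominator mislead us? It is five times the background, and a baseline error of 500 units would only move the ratio between about 18 and 22. Could the inhibited enzyme recover during probe binding? The inhibitor is saturating, has a 30-minute head start and stays present, so we've already dealt with that as far as this comparison requires.

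We might also ask whether truncation or different glycosylation creates a preference peculiar to recombinant PSMA. To do so, it would have to substantially alter the probe's binding site or that site's response to inhibitor. The ectodomain contains the whole catalytic machinery, and its activity indicates proper folding, so a large artefact is unlikely. Both conditions also use the same preparation. Receptor density on cells could change the magnitude for a multivalent probe, but that wouldn't alter what we've measured on this plate.

So we calculate (101,000 − 1,000)/(6,000 − 1,000) and report about a 20-fold preference for uninhibited recombinant PSMA at 1 nM iBody 1, equivalent to a 95% reduction in specific binding with inhibitor. We work out that ratio for each plate and give the geometric mean and spread of the three. We should label it a binding-signal ratio under these conditions, since a ratio of dissociation constants would require full titrations.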